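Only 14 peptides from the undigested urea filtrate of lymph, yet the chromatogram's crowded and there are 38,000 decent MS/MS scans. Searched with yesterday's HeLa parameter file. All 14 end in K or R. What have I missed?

The HeLa parameter file is almost certainly still set to trypsin. Native lymph peptides are cut by many proteases, so you're finding only the few that happen to look tryptic. The data are probably fine and just need searching again.

1. Set digestion to nonspecific, with lengths of about 7 to 45 residues and a mass limit near 5,000 Da. Check the wording, because "no cleavage" in some engines searches only intact database entries.
2. Remove fixed carbamidomethylation unless you alkylated, along with any inherited labels.
3. Use a reviewed database for the right species, plus contaminants, and check that the tolerances suit this acquisition.
4. Start with variable methionine oxidation and N-terminal pyroglutamate. Try carbamylation from the urea and C-terminal amidation in a second pass.
5. Filter at 1% peptide FDR, without requiring two peptides per protein.

Test one file first, ideally with MSFragger or PEAKS, which handle the larger search space well. Expect many more identifications, often in overlapping ladders with varied ends.

If numbers stay low, run an open search or de novo sequencing on the best spectra. Good sequence tags point to unexpected modifications or the wrong database, whereas mostly singly charged peaks spaced 44 Da apart indicate PEG contamination. Once it works, save the settings as a separate peptidomics file.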